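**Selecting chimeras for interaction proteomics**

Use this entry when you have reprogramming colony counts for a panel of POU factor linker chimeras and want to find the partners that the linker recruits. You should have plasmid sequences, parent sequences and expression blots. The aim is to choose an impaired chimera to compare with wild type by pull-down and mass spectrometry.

1. Mark the entire basic cluster following the linker in every parent. Where the donor's is longer, an equal-count swap can import its first residue. Simply choosing the weakest chimera could then send you hunting for partners to explain a junction defect.
2. Align clusters by both ends, gapping inside the shorter. This keeps cluster residues out of the linker.
3. Check that donor sequence starts after the upstream domain's final structurally equivalent residue and ends immediately before the donor cluster. Both neighbors must remain the recipient's.
4. Rebuild any failures with the complete recipient cluster, allowing length to change. Reread both junctions, because preserved length does not establish preserved charge.
5. Make versions containing and lacking any ambiguous residue, and repeat the counts beside wild type at comparable expression. Only a defect that survives the boundary change belongs to the linker.
6. Submit a chimera with a native cluster and a persistent defect, so that lost partners can be interpreted.

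The basis for this precaution is one mouse paralog pair. Step 5 tests its relevance to yours.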